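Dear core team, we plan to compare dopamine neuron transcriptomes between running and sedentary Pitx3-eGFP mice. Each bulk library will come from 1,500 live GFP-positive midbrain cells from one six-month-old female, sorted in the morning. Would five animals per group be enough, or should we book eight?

The number depends on what each sample contains, and yours are defined by one marker. Other cells sharing it introduce a bias that replication cannot remove. Immunologists meet this with CD4, a T-cell marker that also stains many B cells in rat spleen.

Your equivalent is Dat-low neurons, roughly half of them non-dopaminergic. They make up about 11% of Pitx3-eGFP cells in tissue but can exceed half after sorting, so altered recovery could pass for an exercise effect.

Please book a pilot first. Require a Dat-Cre-driven red reporter alongside GFP, or sequence single cells and sum the clusters expressing Th, Slc18a2 and Slc6a3 per mouse. Check composition against sections from both groups, and we'll calculate replicates from the variance of those profiles.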